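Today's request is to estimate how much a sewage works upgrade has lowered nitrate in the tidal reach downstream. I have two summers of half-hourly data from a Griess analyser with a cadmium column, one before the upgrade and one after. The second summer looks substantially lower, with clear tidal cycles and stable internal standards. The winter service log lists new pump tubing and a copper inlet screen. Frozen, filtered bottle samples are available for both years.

The copper screen arrived between the two summers, so its effect is confounded with the upgrade. Copper at an inlet can remove 20–90% of the signal in this assay, enough to fake the whole improvement. The suspected agent is Cu(I), stabilised by estuarine thiols and chloride, which decomposes the diazonium intermediate. Tidal cycles would still look convincing, and internal standards never touch the screen. Even passing clean standards through it could falsely reassure me.

First I'll analyse the bottles, provided they were filled away from the inlet, and plot the analyser-to-bottle ratio against salinity for each year. A ratio that drops only in the second summer, especially in saltier water, would implicate the screen.

Then I'll sample fresh water from the reach across a tide, through both the screen and an entirely plastic inlet, keeping the half-hour standing time. Replicates will show whether the percentage difference, 100 × (screen/plastic − 1), exceeds noise.

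If it does, I'll remove the screen and estimate the change from bottles, accepting wider uncertainty. A constant correction would leave salinity-dependent error behind.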